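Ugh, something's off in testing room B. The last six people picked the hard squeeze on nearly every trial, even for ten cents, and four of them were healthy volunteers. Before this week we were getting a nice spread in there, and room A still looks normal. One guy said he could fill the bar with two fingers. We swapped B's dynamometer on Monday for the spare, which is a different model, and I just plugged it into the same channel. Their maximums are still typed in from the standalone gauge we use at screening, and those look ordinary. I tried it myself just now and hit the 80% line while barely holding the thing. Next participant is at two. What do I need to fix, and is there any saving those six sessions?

The spare almost certainly gives more signal per unit of force, and the script is still using the old calibration.

- Before two, zero it and hang known weights across the working range, then enter the new offset and gain. Check that half your own maximum reads about 50% and that a full squeeze doesn't clip.
- Measure each maximum on the task dynamometer from now on, taking the best of three, because grip shape matters too.
- If time runs out, use room A or rebook.

Exclude the six sessions from the effort analysis, since rescaling can't recover choices about effort they never faced. Keep their other measures, save the faulty settings, and check for anyone else tested since Monday. You could retest them, flagged as repeat visits.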